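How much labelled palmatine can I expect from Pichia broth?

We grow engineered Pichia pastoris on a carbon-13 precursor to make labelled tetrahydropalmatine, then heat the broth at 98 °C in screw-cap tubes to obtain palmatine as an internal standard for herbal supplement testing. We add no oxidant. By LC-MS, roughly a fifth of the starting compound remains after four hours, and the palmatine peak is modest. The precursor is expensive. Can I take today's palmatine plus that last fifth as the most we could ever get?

No, that sum leaves out what may be your largest source of palmatine. The conversion takes four electrons, and a molecule drops out of your substrate channel as soon as it undergoes the first step. It probably then spends hours in a partly oxidized form that you are not monitoring. Leaving such broth hot for 36 hours can produce something like four times what four hours gives, so keep the tubes you have already heated.

To find your real limit, start with a little untreated broth and determine its molar tetrahydropalmatine, S0, and palmatine, P0. Cultures can contain plenty of palmatine before they ever see the block. Make sure your standard curve extends to the sum of the two.

Divide the broth into small replicate tubes, keeping the fill and the air gap identical. Heat them at 98 °C and sacrifice a set at each of 4, 12, 24, 36 and 48 hours.

For each set, take substrate S and palmatine P and calculate three things. The share that has reacted is 1 − S/S0. The share converted to new palmatine is (P − P0)/S0. The amount still to be explained is S0 − S − (P − P0), and you should count it as potentially recoverable.

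Now plot palmatine against time. Harvest where the curve is flat within replicate error across points many hours apart, adding later points if it is still rising. Only when it flattens or drops is the unexplained label lost. Your yield is (P − P0)/S0 at the plateau.

For reassurance, see whether palmatine gains more late in the run than substrate loses, which would reveal a reservoir. Dihydro species may also appear at m/z 354 plus your label's mass shift.

Net yields span about a third to 80%, but the evidence is narrow and may not carry over to Pichia. Order precursor using your own value, and redo the curve if you change tubes, aeration, medium or temperature.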